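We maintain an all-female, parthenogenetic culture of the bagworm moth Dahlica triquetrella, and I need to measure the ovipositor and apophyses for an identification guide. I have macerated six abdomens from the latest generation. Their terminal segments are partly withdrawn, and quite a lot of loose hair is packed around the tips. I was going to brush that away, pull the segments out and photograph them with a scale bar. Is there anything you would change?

Extend the segments fully and slowly while they are still soft, because a partly telescoped ovipositor will give you a short measurement. Your planned order is fine.

Loose hair at the tip deserves more caution when a female could have received it from a mate. In mimallonid moths, for example, pouches near the papillae anales can hold apparently male-derived setae that spill out on extension, which is a reason to photograph first and save the contents. Your culture reproduces without males, so that source does not exist. Female bagworms have their own abdominal hair tuft, which sheds readily.

Go ahead and brush the hair away in water or dilute ethanol. Stroke the segments rearward until the membranes unfold, stopping before they stretch, and stain lightly if the outlines are faint. Lay the apophyses level so that they are not foreshortened, and photograph them with a calibrated scale. Use the same measurement landmarks for all six specimens, then keep each preparation in a labeled vial of glycerol.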